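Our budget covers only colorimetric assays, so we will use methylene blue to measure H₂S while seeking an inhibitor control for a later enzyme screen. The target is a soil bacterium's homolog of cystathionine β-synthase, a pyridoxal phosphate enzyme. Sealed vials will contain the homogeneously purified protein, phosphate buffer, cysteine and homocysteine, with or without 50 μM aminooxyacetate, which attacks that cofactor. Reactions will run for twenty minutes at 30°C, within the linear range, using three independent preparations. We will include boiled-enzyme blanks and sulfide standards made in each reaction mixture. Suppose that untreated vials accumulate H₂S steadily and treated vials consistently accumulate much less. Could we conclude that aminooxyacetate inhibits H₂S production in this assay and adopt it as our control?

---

Less blue colour could mean either less sulfide or poorer detection, so which would it be here? Methylene blue forms through an oxidation by ferric iron in strong acid, and reducing compounds can lower the yield. Cysteine and homocysteine can do this, and aminooxyacetate might contribute slightly. However, the sulfide standards are made in each reaction mixture, including the treated one. Any lost colour or direct sulfide consumption by the inhibitor would also affect those standards and be calibrated out.

Could aminooxyacetate remove substrate instead? Its aminooxy group forms oximes with aldehydes and ketones, and neither substrate contains such a group. At 50 μM it could scarcely deplete substrates at their usual millimolar levels anyway, or shift the pH of a phosphate buffer. Its reaction with the cofactor is much the simpler explanation.

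What if some H₂S comes from elsewhere? Free pyridoxal phosphate can slowly release sulfide from cysteine, but the boiled blanks estimate that background, and twenty minutes at 30°C gives it little opportunity. A trace contaminating enzyme would need exceptional activity to dominate a homogeneous preparation three times over. Aminooxyacetate certainly inhibits many pyridoxal phosphate enzymes, but does that weaken the claim? It would matter in cells or a lysate. Here the control only has to lower H₂S production reliably in a defined mixture, which requires no selectivity.

Might escaping gas create the difference? Some H₂S will enter the headspace even in sealed vials, but at the same pH, volume and temperature the fraction should be the same with or without inhibitor. That cannot produce a large, consistent gap. Working within the linear range also means that the comparison reflects rates, without distortion from substrate exhaustion.

Yes, with that result I would be confident in concluding that aminooxyacetate inhibits H₂S production in this assay. Go ahead as planned and adopt it as the control for the screen.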